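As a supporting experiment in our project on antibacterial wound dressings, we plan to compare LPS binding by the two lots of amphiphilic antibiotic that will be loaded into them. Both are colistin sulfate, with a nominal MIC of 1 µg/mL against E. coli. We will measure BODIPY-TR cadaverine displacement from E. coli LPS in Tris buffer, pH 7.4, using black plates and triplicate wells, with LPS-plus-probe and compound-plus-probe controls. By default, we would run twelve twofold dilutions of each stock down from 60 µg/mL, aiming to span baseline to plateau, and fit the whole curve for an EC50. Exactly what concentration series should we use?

I first need to see whether the range is likely to bracket the transition. Twelve twofold points span 2,048-fold, from 60 down to about 0.029 µg/mL. Taking colistin sulfate as roughly 1,300 to 1,400 g/mol, that is about 45 µM down to 20 nM. The MIC is only a loose guide, since displacement depends on the amounts of LPS and probe in the well. As I remember it, polymyxins displace this probe at around low micromolar concentrations under usual conditions. That would leave several points on each side of the midpoint, assuming the LPS is at a typical level of several to ten µg/mL.

Could the top wells change the signal by some other route? An amphiphile can form micelles that take up a dye, but colistin self-associates at around millimolar concentrations, far above this range. Direct effects on probe fluorescence would appear in the compound-plus-probe controls. Colistin can also reorganize LPS aggregates, but that follows from binding and applies to both lots, so it doesn't undermine a comparison of apparent EC50s.

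Next I consider whether the lots could differ in something besides binding. Both are the sulfate salt, so there is no mismatch of counterion or confusion with the methanesulfonate prodrug. The sulfate added is too dilute to shift the ionic strength of an ordinary Tris buffer appreciably. Water content and the ratio of colistin A to B may vary, but those are real properties of the material being weighed into the dressings. Adsorption to plastic could deplete the lowest concentrations, though it should affect both lots similarly, and those wells mainly define the baseline.

I see little risk of this range missing the curve or distorting the comparison, so I would keep the default for both lots: 60, 30, 15, 7.5, 3.75, 1.88, 0.938, 0.469, 0.234, 0.117, 0.0586 and 0.0293 µg/mL, as final well concentrations, with the planned controls and whole-curve fit.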